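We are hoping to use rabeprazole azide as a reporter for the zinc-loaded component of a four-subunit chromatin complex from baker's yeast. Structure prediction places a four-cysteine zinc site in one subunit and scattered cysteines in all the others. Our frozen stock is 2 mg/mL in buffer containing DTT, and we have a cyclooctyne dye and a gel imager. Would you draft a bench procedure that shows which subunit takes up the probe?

The key is to have N-ethylmaleimide (NEM) present from the moment the probe meets the protein. The adduct is a disulfide, so other cysteines, including ligands released as the modified site loses zinc, can detach it or move it between subunits. Blocking afterwards would merely preserve the scrambled pattern. NEM caps free thiols, whereas zinc-bound cysteines are mostly shielded and still react with the probe.

1. Thaw the stock on ice and desalt away the DTT, which would consume NEM and cleave the adduct. Use 50 mM Tris, 150 mM NaCl, pH 7.5, with no chelator, and adjust the protein to 0.2 mg/mL.
2. Prepare fresh 40 mM NEM and, just before use, 6 µM azide probe in that buffer.
3. Add 10 µL of each simultaneously to 10 µL of protein. This gives about 13 mM NEM and 2 µM probe.
4. Allow only 10 minutes at room temperature, because NEM gradually attacks zinc sites too.
5. Start the copper-free click reaction with your dye immediately. Follow with non-reducing sample buffer and electrophoresis, scan the fluorescence, and stain for total protein to identify the bands.
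6. Run negative controls alongside, using the non-activatable thioether probe, reduction after labelling, and protein pretreated with 2.5 mM EDTA plus 1% SDS. Each should abolish the signal. Neither NEM nor EDTA alone serves this purpose.
7. Compare final NEM concentrations of 0, 1, 10 and 50 mM, and adopt the lowest that labels sharply and selectively. Support for the improvement is narrow and qualitative, so this tells you whether it holds for your complex.
8. Confirm the site by mutating several ligands one at a time, as losing a particular one may have little effect.

Treat the result as detection only. This much NEM can destroy some sites, so brightness will not tell you what fraction of the complex contains zinc.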